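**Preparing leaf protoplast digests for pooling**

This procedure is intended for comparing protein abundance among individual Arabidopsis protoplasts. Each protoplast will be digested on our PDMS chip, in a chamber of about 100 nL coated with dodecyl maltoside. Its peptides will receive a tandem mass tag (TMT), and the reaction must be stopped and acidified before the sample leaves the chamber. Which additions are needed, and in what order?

1. Tag the peptides for one hour with TMT in 10% acetonitrile and 100 mM triethylammonium bicarbonate (TEAB).
2. Add 20 nL of 200 mM Tris to consume unused tag. Omit the customary hydroxylamine: combined with formic acid in PDMS, it darkens channels and creates bubbles that can displace sample.
3. Wait a full hour, because mixing in chambers can be slow.
4. Acidify with 10% formic acid to 5% final, then hold at 40 °C for 55 minutes. Tris prevents the bubbling and darkening, so keep both the TEAB and the acid.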